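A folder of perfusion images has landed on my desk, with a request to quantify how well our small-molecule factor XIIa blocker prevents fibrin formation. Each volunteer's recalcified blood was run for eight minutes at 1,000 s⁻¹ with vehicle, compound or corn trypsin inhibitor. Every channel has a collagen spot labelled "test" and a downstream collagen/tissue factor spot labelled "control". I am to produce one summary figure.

These images arise as platelets gather on collagen and locally generated thrombin turns fibrinogen into fibrin, while flow carries activated factors away. Without tissue factor (TF), the run usually ends before much fibrin forms. Immobilised TF starts things earlier, yet factor XIIa can still contribute to the growth that follows. The "control" spot may therefore hold most of the compound's effect, and I will analyse it as the main test.

First I'll set the fibrin threshold above the glow of platelet-bound fibrinogen. For each volunteer and coating, I'll take Δ as vehicle coverage minus treated coverage, then subtract the collagen Δ from the collagen/TF Δ. My figure will show these absolute changes beside the baselines, because percentages of nearly nothing are unstable. Less fibrin on TF won't automatically mean poor selectivity.

Not every lab sees this pattern, so I'll look for it in the corn trypsin inhibitor channels. If that reference leaves the TF spots unchanged, I'll request a TF titration, aiming for vehicle fibrin mainly at four to eight minutes, before giving a verdict.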